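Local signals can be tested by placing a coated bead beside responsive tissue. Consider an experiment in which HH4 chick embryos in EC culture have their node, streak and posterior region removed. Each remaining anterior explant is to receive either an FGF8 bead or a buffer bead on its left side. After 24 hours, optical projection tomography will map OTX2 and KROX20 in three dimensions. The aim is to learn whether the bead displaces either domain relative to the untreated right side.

Most people would first set the bead on the explant as cut and trust the opposite side to control for the surgery. But the surgery leaves a slot between those sides. In an open, loosely confined explant, the half-plates develop on their own and can collide and turn back into the slot, often leaving OTX2 to the rear of KROX20. The reversal is a product of the cut's geometry. Tomography records the displaced tissue faithfully, and the right side is no fixed reference when it can move too.

Prepare both bead groups as follows.

1. Bring the margins of the slot into contact with an eyelash knife.

2. With a soldering iron set to 250°C, make small burns in the vitelline membrane all round the explant, hugging its outline. One suspects that freedom to spread makes the folding worse, though it would be no shock if the slot did it all. Use both measures, which together let the HH4 midline heal and keep normal order over a day.

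3. Place the bead, make sure the margins have not parted, and photograph the original axis.

4. Set up intact embryos within similarly tight barriers, as a check on the barrier's own effects. Incubate everything for 24 hours.

5. Stain for CHORDIN along with the two regional markers. Around a fifth of explants can be expected to retain or regenerate node-derived tissue, and these need their own analysis.

6. Assess order only in specimens with both domains. Even without added factor, about a third fail to show KROX20, so dissect a surplus.

A reversal despite closure calls for time-lapse recordings of more explants, to find out whether the seam comes apart. Attribute a displacement to FGF8 only when it appears in healed, CHORDIN-negative explants and exceeds the left-right difference seen with buffer beads.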